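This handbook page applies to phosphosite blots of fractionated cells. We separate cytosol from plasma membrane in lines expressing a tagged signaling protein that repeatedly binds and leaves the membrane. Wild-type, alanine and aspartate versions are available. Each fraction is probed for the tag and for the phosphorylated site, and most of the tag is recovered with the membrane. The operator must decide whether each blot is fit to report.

The fraction richest in protein may contain almost none of its phosphorylated form, which can exist briefly elsewhere.

1. Probe both fractions, prepared with phosphatase inhibitors, because a blank wild-type membrane lane may be correct.
2. Include cells treated to hold the protein off the membrane, since accumulation can reveal the modified pool. Treat alanine cells identically to expose nonspecific gains.
3. Test aspartate beside phosphorylated, dephosphorylated and alanine protein. If specifically recognized, use it to confirm detection, because its phosphatase-resistant epitope can give a membrane band where wild type gives none.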